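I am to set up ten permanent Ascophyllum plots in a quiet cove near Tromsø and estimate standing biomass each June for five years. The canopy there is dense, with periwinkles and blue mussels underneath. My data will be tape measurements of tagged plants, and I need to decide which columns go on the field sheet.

My instinct is length × maximum circumference squared, the best fit for harvested plants. But field experience suggests mussels swell that girth, and untangling badly fouled shoots could snap my tagged plants. A heavy settlement might look like growth.

Circumference around all shoots 2–3 cm above the holdfast needs little handling, though I don't know how much error it removes. I'll accept the looser fit and calibrate log mass against log(length × basal circumference) on cleaned plants from outside the plots. Length and basal circumference get columns every June, with maximum girth added only when shoots part safely.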